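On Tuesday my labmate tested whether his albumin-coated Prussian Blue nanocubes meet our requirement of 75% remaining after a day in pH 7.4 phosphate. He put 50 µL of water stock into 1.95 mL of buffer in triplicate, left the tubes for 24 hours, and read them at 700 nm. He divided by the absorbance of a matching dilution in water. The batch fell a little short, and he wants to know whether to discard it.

Two processes lower such readings. Within seconds, the higher pH reversibly blue-shifts the band and cuts it by around a fifth, leaving the cubes whole. Over hours, some cubes really decompose. Dividing by the water value counts both as loss, which is enough to fail a good batch.

He should keep the batch and set up fresh tubes, reading each against a phosphate blank within a minute of mixing. That captures his own particles' initial drop. He can then judge 100 × A(24 hours) / A(just mixed), both in phosphate at 700 nm, against the requirement.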